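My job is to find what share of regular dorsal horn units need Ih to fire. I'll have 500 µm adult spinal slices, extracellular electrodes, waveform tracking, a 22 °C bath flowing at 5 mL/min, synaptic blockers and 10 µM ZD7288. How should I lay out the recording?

A unit drifting away could mimic silencing, but waveform tracking should catch that.

What I still have to choose is when to declare that nothing has happened. If I copy that moment from a faster system, anything sluggish gets counted as incapable. Vaccine screens have this problem: timed to the antiviral peak, they can reject a tumor antigen whose T cells are still weeks from a strong response.

My equivalent would be the 10–20 minutes used for thin, warm slices. Dependent neurons could fire on through partial block, and my share would come out low.

In tissue like mine, this concentration can need 70–90 minutes for almost full block, probably partly from slow penetration. I'll pencil in baseline until minute 10, synaptic blockers from then on, and ZD7288 from 40 to 130, comparing minutes 125–130 with 35–40. First, though, I'll clamp a few cells at matching depth, temperature and flow, and adjust those 90 minutes to wherever block of Ih plateaus near completion.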